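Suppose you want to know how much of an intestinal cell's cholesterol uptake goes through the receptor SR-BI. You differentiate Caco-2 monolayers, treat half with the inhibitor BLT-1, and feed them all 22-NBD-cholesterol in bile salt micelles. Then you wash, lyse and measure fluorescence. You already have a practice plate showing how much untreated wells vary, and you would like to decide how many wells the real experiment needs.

Settle the probe first, because replication cannot recover an effect that your tracer misses. In this system, expect NBD fluorescence to stay near 100% of vehicle under BLT-1, while uptake of 21-methylpyrenyl-cholesterol falls by over 60%.

So pilot both. Offer each at 5 µM for three hours in lipid mixtures with 2 or 5 mM taurocholate. A tracer that depends on micelles should rise steeply at the higher concentration. Next, at 5 mM, compare 10 µM BLT-1 with vehicle. Wash with 2 mM taurocholate, lyse in 0.5% SDS, and read against standards in lysate, using 330/400 nm for pyrene and 470/530 nm for NBD. Calculate your well count from the responsive tracer's effect and variance.

Can you then call NBD your passive control? First test it against carriers, ezetimibe and knockdown of SR-BI or NPC1L1. Its uptake can drop with high-dose ezetimibe in Caco-2 cells and with SR-BI deletion in mouse macrophages. The evidence is narrow and laboratories disagree, so let your own pilot decide.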